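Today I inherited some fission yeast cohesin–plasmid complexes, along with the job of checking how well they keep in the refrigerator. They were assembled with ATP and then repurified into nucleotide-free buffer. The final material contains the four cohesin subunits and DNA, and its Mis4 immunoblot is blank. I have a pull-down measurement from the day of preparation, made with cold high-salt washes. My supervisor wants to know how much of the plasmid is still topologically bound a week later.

The blank Mis4 blot is the detail that matters, because it tells me the loader was purified away. Cold salt washes can mislead when the loader and nucleotide-bound cohesin hold DNA in their gripping intermediate, especially with hydrolysis blocked. That state mimics loading even in a linearization test, and I would need about an hour in high salt at 32°C to clear it. Here there is no loader to form the enclosure and no nucleotide to promote it, so the usual assay will do.

I will repeat the original procedure exactly, capturing cohesin at 4°C, washing in cold high salt, rinsing and eluting. I will divide recovered plasmid by input and compare that fraction with the value from the day of preparation. I will also check that cohesin capture is comparable and that the stored plasmid is still circular, since either problem could imitate unloading.

Finally, I will cut the DNA on a parallel set of beads. If it comes off, I can report the retained fraction as topologically bound.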